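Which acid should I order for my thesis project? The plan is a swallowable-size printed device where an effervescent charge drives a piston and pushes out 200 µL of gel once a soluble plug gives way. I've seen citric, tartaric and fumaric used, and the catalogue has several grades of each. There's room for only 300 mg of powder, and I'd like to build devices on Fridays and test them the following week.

Order L-(+)-tartaric acid, at least 99% pure, as a powder in Ph. Eur. or USP-NF grade. It dissolves quickly and generally tolerates humid handling better than citric, which suits your wait between building and testing. A 100 g jar is plenty, and particle size matters more than extra purity.

Start with 140 mg of acid and 160 mg of sodium bicarbonate. That gives a theoretical 45 to 50 mL of carbon dioxide at body temperature and atmospheric pressure, far more than you need to move 200 µL. Water entry, leaks and piston friction will be your limits. Try 50 to 100 mg of that blend in the first devices, behind a shield, because a jammed piston can burst a print.

Grind the acid and sieve both powders to roughly 100 to 200 µm. Dry them separately overnight over silica gel, then blend, preferably below 30% relative humidity. Avoid oven drying the bicarbonate, which can turn to carbonate. Dry the printed parts too, and store finished devices in sealed foil with desiccant, checking that the plug doesn't crack if it's gelatin.

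Anhydrous citric acid is a good alternative if you have a dry box or very little water gets in, as it is extremely soluble. Use 130 mg to 170 mg of bicarbonate, and avoid the monohydrate, whose water can start the reaction in storage. Fumaric, at about 120 mg to 180 mg, stores best but dissolves poorly, so choose it if you want a slow push or humidity defeats the tartaric.

Before building a batch, leak-test an empty device under water with an air-filled syringe, since prints are often porous, and make sure gas can't simply escape through the water inlet. Then compare three fresh devices with three stored for a week. If the delay and stroke time match, your Friday schedule is fine.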